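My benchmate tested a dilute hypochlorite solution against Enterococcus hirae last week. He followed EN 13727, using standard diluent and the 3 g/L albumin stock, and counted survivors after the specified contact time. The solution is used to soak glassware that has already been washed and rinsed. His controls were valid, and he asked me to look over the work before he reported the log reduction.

His choice of load is right. Low albumin overstates chlorine's effect when it stands in for wound exudate, whose protein fragments probably consume the active ingredient, and that application calls for added peptone. This solution, however, meets washed glassware, which is what the clean condition is meant to represent. There is no exudate to imitate. I told him to subtract log10 survivors from log10 of the starting count in the test mixture, compare the difference with the standard's requirement, and report it for clean conditions at that contact time.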